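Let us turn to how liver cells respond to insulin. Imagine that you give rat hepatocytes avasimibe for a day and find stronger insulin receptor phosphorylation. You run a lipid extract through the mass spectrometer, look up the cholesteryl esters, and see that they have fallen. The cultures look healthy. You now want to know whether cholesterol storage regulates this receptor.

You have shown that the drug reached one target, but it may affect another. In activated human helper T cells, avasimibe also suppresses glucosylceramide synthase, rivalling the inhibitor D-PDMP at raising membrane ceramide and lowering hexosylceramide. Evidence is sparse, so measure both in your hepatocyte plasma membranes. Next, ask which drug reproduces the insulin response. Is it pactimibe, depleting esters equally while leaving sphingolipids alone? That supports esterification. Is it eliglustat, the selective synthase inhibitor? That supports the synthase. Both may contribute. Resembling D-PDMP settles nothing, since it has other targets too.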